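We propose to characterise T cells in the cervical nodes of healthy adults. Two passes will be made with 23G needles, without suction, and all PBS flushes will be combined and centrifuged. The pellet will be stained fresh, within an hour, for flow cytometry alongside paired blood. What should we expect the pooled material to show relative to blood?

Review: Loss of fragile subsets on freezing is a common objection, but these cells are stained fresh. I did pause over the merging of rich and poor fractions of a very small specimen, since adding weak washes to a strong one lowers its concentration. For soluble node proteins this matters, and the first flush of the second pass, apparently the richest, is best assayed alone.

That penalty requires the thing measured to remain dissolved in the added liquid. Cells are spun back out of it, so each flush adds to the yield, and pooling them is the normal practice.

Expect mostly lymphocytes, with follicular helper T cells enriched relative to blood, and few monocytes, MAIT cells or Vδ2 T cells. Combine the flushes as proposed, spin at 400 g for five minutes, and stain the pellet.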